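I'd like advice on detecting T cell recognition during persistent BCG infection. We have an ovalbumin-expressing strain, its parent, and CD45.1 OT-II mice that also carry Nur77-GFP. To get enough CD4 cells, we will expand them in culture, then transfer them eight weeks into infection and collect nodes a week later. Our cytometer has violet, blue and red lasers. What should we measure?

Your cells will be stimulated before the experiment starts, then spend days in an inflamed host before you see them. With that much history, a marker of recent activity can be hard to attribute to any one stimulus. A record that starts at transfer and accumulates is easier to interpret, provided that you measure its background.

The convenient marker here would be GFP, and it could make real recognition look absent. Expanded CD8 cells in chronic Toxoplasma infection can have equal day-seven GFP with or without antigen, despite very different proliferation. That remains unexplained, and may or may not extend to CD4 cells and BCG.

I would make division the primary measurement. Rest the expanded cells, note their starting GFP, and label with CellTrace Violet just before injection into time-matched recipients of each strain. Find donors by CD45.1, and use unlabelled host CD4 cells to define complete dye loss. For each node type, compare the fully diluted percentage with that in parental infection, across independent experiments. Neither uninfected mice nor non-draining nodes can replace that control. Antigen recognition should give a consistent excess, and GFP is usable only if it distinguishes the strains too.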